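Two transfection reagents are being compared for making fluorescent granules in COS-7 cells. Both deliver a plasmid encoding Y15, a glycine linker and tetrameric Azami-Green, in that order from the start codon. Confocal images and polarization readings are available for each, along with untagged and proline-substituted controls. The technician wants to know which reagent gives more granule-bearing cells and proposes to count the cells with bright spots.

A spot arises in two stages. First, tags assemble, bringing fluorophores together and lowering anisotropy. This can falter when Y15 ends the chain without a tail such as HA. Second, assemblies grow large enough to see, apparently through cross-links between cargo molecules. Monomeric cargo can therefore cluster without showing spots.

Here the tag is N-terminal and the cargo is tetrameric, so both requirements are met and counting is appropriate. Set one spot threshold using the controls, divide spot-bearing cells by all cells imaged, and compare that fraction across replicate transfections.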